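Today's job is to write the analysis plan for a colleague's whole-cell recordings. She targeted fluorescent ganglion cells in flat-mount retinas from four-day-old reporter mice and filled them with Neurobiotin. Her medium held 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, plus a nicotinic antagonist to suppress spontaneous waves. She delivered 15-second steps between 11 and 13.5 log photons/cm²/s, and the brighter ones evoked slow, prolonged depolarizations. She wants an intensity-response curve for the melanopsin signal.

First I should ask whether anything besides melanopsin could be driving these cells. In a mature retina, her glutamate blockers can leave the OFF pathway partly active, probably because DNQX at that dose spares some GluK1 kainate receptors on OFF bipolar cells. The signs are a modest hyperpolarization lasting the whole step and sometimes a burst afterward, which population spike recordings may miss. Not every lab finds evidence of this, so with mature tissue one should check voltage before and after 1 μM ACET, a GluK1 antagonist.

But her pups were four days old. Rods and cones do not begin driving ganglion cells through bipolar cells until around the tenth day. There is no working cone pathway to leak, so ACET is unnecessary and the ordinary analysis applies.

1. I will check that each cell had a stable resting potential and returned to it between steps, since melanopsin responses recover slowly.
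2. I will set aside sweeps in which spontaneous activity disturbs the baseline.
3. For each remaining sweep, I will trace the lower edge of the voltage record to limit the influence of spikes. Amplitude will be its mean over the last five seconds of light minus its mean before the step.
4. I will measure latency and recovery separately, expecting a gradual climb and a decay lasting many seconds.
5. I will plot amplitude against log intensity for each cell, then summarize across cells, noting whether the brightest step reaches a plateau.
6. I will ask her to stain for melanopsin and examine the Neurobiotin spread if she also wants to distinguish intrinsic responses from those relayed by gap junctions.

She can use the recordings she already has, and I will label the curve as the melanopsin-driven response at postnatal day four.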